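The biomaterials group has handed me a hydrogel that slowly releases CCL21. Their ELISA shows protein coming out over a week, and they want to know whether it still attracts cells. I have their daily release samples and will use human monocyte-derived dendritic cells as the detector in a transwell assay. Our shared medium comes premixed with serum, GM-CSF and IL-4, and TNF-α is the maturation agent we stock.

I should wash the cells free of IL-4 and make a separate bottle for maturation. Adding TNF-α to our premix would be easier, but continued IL-4 can leave cells with half their CCR7 or less. With such a dull detector, I might mistake active chemokine for damaged protein.

After differentiation, I'll spin down everything, including floating cells, and rinse three times with full tubes of plain RPMI. Carryover counts, as 1 ng/mL still inhibits. The new bottle will hold RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and the cells will stay in it for 48 hours.

This effect is not widely documented, so my pilot will compare CCR7, CD25 and CD83 on immature, IL-4-maintained and washed cells from each donor.

Then I'll run release samples beside fresh CCL21 at matching concentrations, with 1000 ng/mL as a positive control. The assay takes five hours with 8 µm filters in RPMI plus 1% human albumin. I'll subtract blank-gel eluate counts from the samples and medium-only counts from the standards.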